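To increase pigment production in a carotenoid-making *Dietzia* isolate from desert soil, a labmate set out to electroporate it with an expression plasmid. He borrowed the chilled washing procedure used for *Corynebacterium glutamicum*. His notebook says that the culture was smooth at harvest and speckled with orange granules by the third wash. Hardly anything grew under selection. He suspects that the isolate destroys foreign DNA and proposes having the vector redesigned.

The redesign is premature. Restriction is possible, but the notebook shows that something changed before any DNA was added: the cells aggregated during washing. Their inner members were probably sheltered from the plasmid and pulsed unevenly. A procedure that keeps one actinomycete dispersed need not do so for its relatives.

He should harvest a new culture without chilling it on ice and divide it in two. One part gets his present washes, and the other gets the same solutions at room temperature. After checking both for granules by microscopy, he should match their densities, cool them for an equal time and electroporate with the existing vector. The figure to compare is the colony count divided by both the micrograms added and the proportion plated. Viable counts are a poor denominator, since a granule scores as one cell.

Warmer washes have been associated with better dispersion and yield in a strain of *Nocardia cholesterolicum*, but that is no guarantee for *Dietzia*. He should repeat the comparison with separate cultures and no-DNA controls. If smooth suspensions also fail, pulse settings and restriction deserve attention.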